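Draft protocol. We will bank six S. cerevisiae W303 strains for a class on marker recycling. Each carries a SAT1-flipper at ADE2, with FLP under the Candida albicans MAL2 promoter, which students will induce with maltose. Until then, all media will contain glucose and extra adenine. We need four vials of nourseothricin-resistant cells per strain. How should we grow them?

Comments. Adenine starvation is the obvious concern with ade2 strains, but your supplement covers it.

I am less sure of the switch that must stay off until class. Repression usually leaves some activity, and even a little matters when its effects are permanent. In fly larvae engineered so that a repressor keeps unmarked cells dark, the larval optic nerve glows anyway, for unknown reasons.

Your promoter likewise leaks on glucose, so FLP probably keeps removing the resistance gene. You could end up freezing too few cells or, without drug, cells with nothing left to excise. These strains grow poorly in nourseothricin broth but do grow on selective agar, so use plates.

1. Streak on YPD agar with 10 or 75 µg/mL nourseothricin, choosing a dose that stops the parent.
2. Incubate at 28–30 °C for two to three days.
3. Spread colonies as 2 × 2 cm patches on fresh selective agar, and grow for one to two days.
4. Scrape into 15% glycerol, store at −80 °C, and revive on selective agar.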